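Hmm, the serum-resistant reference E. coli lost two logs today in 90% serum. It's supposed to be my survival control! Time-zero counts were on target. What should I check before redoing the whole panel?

First check whether the serum lot or donor changed, which is my best bet if this control normally holds up at 90%. Resistance is relative, and a more active serum, or one with antibodies against that strain, can kill it. If you usually work at a lower concentration, 90% may simply be too much. Your time-zero counts make an inoculum error unlikely.

Next I'd suspect the culture. A mix-up with the sensitive control or a rough variant picked after repeated subculture would give normal starting counts and then die. Restreak from the frozen stock and look for mixed or rough colonies. Check the medium and harvest OD too, since early log-phase cells are often more vulnerable, and some E. coli strains that resist serum after growth in glucose minimal medium are killed after growth in LB. If the medium changed, include cultures grown in each in the test below. Also look at today's other tubes. Unusually low survival across the panel points to the serum or handling, while an isolated failure points to this culture.

Before repeating everything, run a small test with the freshly revived reference and today's culture or its source plate. Put each in the current serum, the same serum heated at 56°C for 30 minutes, a previous good lot if you have one, and buffer. Include your sensitive control, and plate at zero and your usual endpoint.

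If only today's culture dies despite matched growth conditions, replace the working stock. If both die only in the current active serum, return to the old lot or qualify a pooled one. Loss in heated serum too suggests antibiotics from a donor or another heat-stable inhibitor, so change the serum. Loss in buffer points to temperature, the buffer itself or a late dilution error. Check a drop of the serum mixture under the microscope as well, because agglutination can mimic killing.

If fresh stock still dies in good serum, try 25, 50 and 75% to find where your controls separate, or get a new reference vial. Treat today's panel as invalid, and once the control behaves, reserve enough of that serum in single-use aliquots at minus 80°C to finish the study.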